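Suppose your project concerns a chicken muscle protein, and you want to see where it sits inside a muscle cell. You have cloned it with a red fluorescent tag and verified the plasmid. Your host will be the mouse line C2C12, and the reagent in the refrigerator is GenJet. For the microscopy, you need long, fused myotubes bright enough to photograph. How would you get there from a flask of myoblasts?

Most of you would follow the manufacturer and transfect trypsinized cells in suspension. Unfortunately, many would stay rounded, leaving a few small, dim myotubes. Detachment and concentrated polymer may stress cells that need close contact to fuse, although that explanation is unproven. Transfecting mature myotubes fails too.

So leave the myoblasts attached, and grow them to about 95% confluence. For a 35 mm dish, combine 2 µg DNA with 8 µL GenJet in 200 µL serum-free DMEM, and wait 15 minutes. Exchange the culture medium for another 200 µL of serum-free DMEM, just enough to cover the cells, and drip on your mixture. Give it 20 minutes at 37°C, then add 2 mL warm growth medium.

Now, you start differentiation that same day. After about 3.5 hours, rinse and change to differentiation medium with 2% horse serum and 1 µM insulin. Feed daily for a week.

Experience with this approach is limited to one myosin fragment, so image your chicken protein on several days to find its best time.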